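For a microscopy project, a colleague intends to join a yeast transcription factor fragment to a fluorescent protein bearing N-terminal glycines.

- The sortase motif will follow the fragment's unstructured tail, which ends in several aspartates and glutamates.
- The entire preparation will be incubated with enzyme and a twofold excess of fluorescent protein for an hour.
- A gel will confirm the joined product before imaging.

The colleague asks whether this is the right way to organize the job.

A quick glance at a new gel band could pass off a partly ligated sample as finished. The plan assumes that an unstructured tail reacts promptly, yet the acidic end of the villin 4 disordered region, joined directly to the motif, is unfinished after four hours even with abundant triglycine. The yeast tail may or may not behave similarly, so check before committing the preparation.

Run a small reaction with the fluorescent protein at the intended concentration and twofold excess. Stop samples at 30 minutes and four hours, and use SDS-PAGE to estimate how much fragment has become product.

If too little has, the first thing to try is a spacer before the motif. Use one glycine to stay nearly native, or two repeats of four glycines and a serine if speed matters more. Both accelerate the villin reaction. Test the new construct alongside the original. Faster joining implicates the junction, whereas no benefit even from the longer spacer directs attention to the enzyme, partner or conditions.

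Scale up the original if it supplies enough separable product, and otherwise choose the construct and incubation time from that comparison.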